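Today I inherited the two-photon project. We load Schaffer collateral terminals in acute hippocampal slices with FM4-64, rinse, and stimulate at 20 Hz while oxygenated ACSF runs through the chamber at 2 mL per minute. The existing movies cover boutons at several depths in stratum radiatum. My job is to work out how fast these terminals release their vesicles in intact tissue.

What has to happen for a bouton to dim? A vesicle must fuse, and its dye must get away before the membrane is taken back. FM4-64 detaches slowly and can reenter nearby membranes. ACSF passing over the slice guarantees nothing about that escape, so I could mistake lingering dye for slow release.

I will therefore start with 1 mM Advasep-7 to capture it. This cyclodextrin must stay in the ACSF, with glutamate receptor blockers, from the rinse until the last stimulus, because each fusion exposes fresh dye.

The support comes from cultures and is not unanimous, so I need my own test. At matched depths, I will record FM4-64 in plain ACSF, FM4-64 with Advasep-7, and quickly departing FM2-10 with Advasep-7. If the third beats the second, I must improve clearance before interpreting anything.

Once they agree, I can subtract the fluorescence left after a final exhaustive train, normalize to baseline and compute k = −(dF/dt)/F in 20-second windows. I will not pool these rates with the inherited ones.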